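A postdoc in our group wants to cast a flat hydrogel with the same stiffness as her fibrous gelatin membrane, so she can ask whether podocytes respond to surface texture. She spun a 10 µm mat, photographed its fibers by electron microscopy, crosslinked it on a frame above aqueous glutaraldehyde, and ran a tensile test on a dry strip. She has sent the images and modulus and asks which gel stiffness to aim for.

She cannot choose a target yet. Her images predate the damp crosslinking step, which can turn unprotected gelatin into a film, so she might end up comparing two flat surfaces.

I recommend building the membrane on a polyvinylpyrrolidone (PVP) fiber mat around 175 µm deep. After spinning the thin gelatin layer onto it, she should enclose the whole sheet above 25% glutaraldehyde for 90 minutes, working in a hood. Although the PVP loses its own fibrous form, it does not fill the gelatin's pores. It is thought to act as a moisture sink while the gelatin fibers hold their size. Support for that explanation is slim, so she should image the treated sheet beside her original preparation.

Next, she should mount samples while the PVP still supports them, and wash it away. Culture samples also need 2 M glycine for four hours, two buffered saline rinses and a soak in medium.

The gel should match the wet, PVP-free modulus. Testing the dry stack could put her target too high by ten thousandfold or more.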